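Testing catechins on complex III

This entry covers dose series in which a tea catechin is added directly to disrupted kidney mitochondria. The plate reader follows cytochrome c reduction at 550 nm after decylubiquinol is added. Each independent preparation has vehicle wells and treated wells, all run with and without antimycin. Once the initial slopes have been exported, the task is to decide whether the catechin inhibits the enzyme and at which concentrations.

Each slope combines enzyme turnover with background electron transfer. Catechins can react with the substrates, so the background may differ between working and blocked wells. Even dose-matched subtraction can then mimic inhibition.

1. Keep the total rate T and antimycin rate B alongside S = T − B, because S alone hides which one moved.
2. Calculate changes from each preparation's vehicle, with confidence intervals across preparations. Since ΔS = ΔT − ΔB, this locates any loss.
3. Plot all three against dose in the main figure, in the same absolute units, because the conclusion rests on their pattern. Lower T with stable B supports inhibition. Higher B with steady T suggests interference. If T falls and B rises, both may contribute. A wide interval leaves T undecided.
4. If B rises, test the catechin without mitochondria against cytochrome c, quinol and both together to look for direct reactions. Negative results still allow a bypass that needs mitochondrial material.
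5. Check oxygen consumption before making claims about catalysis, because side reactions can also hide real inhibition.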